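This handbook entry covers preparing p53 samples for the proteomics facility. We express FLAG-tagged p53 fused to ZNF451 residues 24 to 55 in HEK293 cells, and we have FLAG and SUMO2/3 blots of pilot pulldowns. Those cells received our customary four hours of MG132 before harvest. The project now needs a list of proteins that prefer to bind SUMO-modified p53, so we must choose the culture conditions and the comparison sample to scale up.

The list depends on the contrast between a well-modified bait and an unmodified one. Repeat the pilot as follows before scaling up.

1. **Drop MG132 from the preparation.** Although meant to preserve conjugates, it can reduce modification driven by this module. It probably strands SUMO2/3 on other proteins, leaving less for the fusion. A poorly modified bait could cost you real partners.
2. **Mutate both SUMO-interacting motifs in the comparison bait.** A single mutant can still modify p53 in cells, so subtracting its partners could remove the proteins you want.
3. Express both baits for 24 to 48 hours. Include unfused p53 for the baseline and noncleavable linear p53-SUMO2 for calibration.
4. Give a parallel well 5 µM ML792 for four hours. This blocks the SUMO E1, so real conjugates should vanish.
5. Lyse in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide, which stops SUMO proteases.
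6. Immunoprecipitate through FLAG and blot for FLAG and SUMO2/3, because whole lysates can conceal modification.
7. Calculate R = SUMO2/3 signal ÷ FLAG signal. Divide by the standard's R to approximate the modified fraction, remembering that multiple SUMOs per molecule inflate it.
8. Check the drug's effect separately, since the evidence is thin and results differ between labs. Compare vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, begun 30 minutes earlier) and both. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3 on a gel that retains small proteins. If R and free SUMO fall while total fusion holds, suspect depletion. Examine the pellet to exclude insoluble conjugates.

Scale up the intact fusion and the double mutant without MG132, unless that check shows that it improves your signal.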